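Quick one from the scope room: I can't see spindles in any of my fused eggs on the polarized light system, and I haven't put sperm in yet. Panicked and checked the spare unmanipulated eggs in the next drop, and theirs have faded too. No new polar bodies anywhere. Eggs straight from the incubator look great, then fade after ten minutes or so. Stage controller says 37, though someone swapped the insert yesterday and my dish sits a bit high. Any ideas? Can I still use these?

Your eggs are almost certainly cooling, because the air gap under the dish lets the drops fall below 37 and the spindles depolymerize. They're probably usable, and the absence of new polar bodies argues against activation.

1. Return them to the incubator now for 30 to 60 minutes.
2. Refit the old insert or seat the dish flush, then check a dummy drop under oil with a fine thermocouple.
3. Confirm that a spare egg keeps its spindle for fifteen minutes on the stage.
4. Inject those whose spindles return, a few at a time, and record the chill, since recovery doesn't guarantee normal chromosome alignment.

If only the spares recover, give the fused eggs another 30 minutes, then exclude any that have activated or still lack spindles.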